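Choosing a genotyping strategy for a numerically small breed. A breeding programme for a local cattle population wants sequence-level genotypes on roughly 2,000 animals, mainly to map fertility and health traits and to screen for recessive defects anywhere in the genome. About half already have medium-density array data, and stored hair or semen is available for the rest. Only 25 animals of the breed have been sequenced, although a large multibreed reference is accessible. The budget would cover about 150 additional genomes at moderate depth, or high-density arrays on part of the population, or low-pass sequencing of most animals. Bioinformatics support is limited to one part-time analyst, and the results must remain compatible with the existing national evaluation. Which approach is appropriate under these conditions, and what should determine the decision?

I would build a breed-specific sequence reference and impute from medium-density arrays. As a starting split, sequence about 80 to 100 animals at 10 to 15x and spend the remainder on the national evaluation's array for ungenotyped animals with the best fertility and health records. That may not reach all 2,000 immediately, but routine genotyping can fill the gap.

The deciding factors are the recessive screen, analyst time and compatibility. Defects private to the breed will be absent from the multibreed panel, so they must be discovered in your own animals. An allele at 2% frequency has about a 64% chance of appearing among 25 unrelated animals, against 99% among 125. Arrays also enter the evaluation directly and need little support.

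Choose influential ancestors that together cover the most haplotype diversity, adding any affected calves or their parents. Outsource variant calling, include the existing 25 genomes, and compare breed-only and combined references by masking sequenced animals. Check accuracy per megabase too, because a few regions with dense sequence variants and sparse array markers impute poorly and should be reported as gaps in the screen. Map with dosages, and screen for both missing homozygous haplotypes and damaging variants. Expect modest power, because even 2,000 animals give fewer than one expected homozygote at 2% frequency. Candidates will need direct genotyping and evidence from carrier matings.

Low-pass sequencing at 0.5 to 1x becomes the better choice if covering nearly every animal now matters most, a provider handles imputation, and the evaluation centre accepts the resulting genotypes. It works well for common variants, but rare carrier calls are less dependable with so few breed references. Pilot it on about 50 animals with existing genotypes first. High-density arrays offer the least here, since they discover no new variants.

Before committing, get the evaluation centre's requirements in writing and obtain quotes that include extraction and analysis. Test DNA from about 20 of the older hair samples too, and use semen for sequencing where possible, because poor DNA could settle the choice for you.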